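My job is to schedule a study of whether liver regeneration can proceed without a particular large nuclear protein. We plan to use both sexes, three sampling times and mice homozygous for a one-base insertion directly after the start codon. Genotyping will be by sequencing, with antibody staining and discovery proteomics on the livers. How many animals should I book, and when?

Any number I calculate assumes that a minimal alteration gives total loss. Things declared dead on the strength of their design often do part of their job, and the outcome then seems not to need them. I remember that mutating the binding groove of TRC40, which escorts membrane proteins, leaves some clients attached, inviting the mistaken conclusion that they never used the groove. That is a similar inference, though a different mechanism.

If our mice make a little protein and a little suffices, their livers will regenerate and I'll call it dispensable. More animals would only make me more confident of that error.

A frameshift at the start can leave up to around 10% of normal protein, probably from an internal ATG, even with many out-of-frame ATGs in the way and no peptides in discovery proteomics. With only one protein behind that estimate, I need our own measurement before booking the cohort. First I'll obtain an independent whole-gene deletion and check both its locus and its loss of transcript. Then I'll stain dividing tissue from wild type, insertion and deletion together, counting weak signal as possibly real meanwhile. If the insertion exceeds the deletion, I'll size and schedule the study around the deletion mice.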